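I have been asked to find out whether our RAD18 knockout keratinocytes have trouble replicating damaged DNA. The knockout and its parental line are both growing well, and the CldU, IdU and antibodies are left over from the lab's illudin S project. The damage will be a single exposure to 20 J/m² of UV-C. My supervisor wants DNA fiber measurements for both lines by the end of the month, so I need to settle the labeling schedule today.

The usual design puts the second label straight after the damage, and its weakness is that it can measure forks before most lesions exist. That matters with illudin S, which must be reduced inside the cell before it alkylates DNA. Its effect grows for hours after washout, so a defective line can look normal at first. For that drug I would give CldU before treatment and wait about three hours after washout to add IdU, even though the tracks would no longer join.

My damage comes from UV-C, however. DNA absorbs the light directly, so the photoproducts are there when the lamp goes off. There is no activation to wait for, and a gap would cost me the pairing of tracks while giving repair time to act.

I will therefore use consecutive pulses: 25 µM CldU for 30 minutes, a wash, irradiation, and immediately 250 µM IdU for 30 minutes. Each line gets a mock-irradiated dish. I will measure joined tracks and calculate IdU/CldU for each fiber. If irradiation lowers the ratio more in the knockout, that supports a tolerance defect.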